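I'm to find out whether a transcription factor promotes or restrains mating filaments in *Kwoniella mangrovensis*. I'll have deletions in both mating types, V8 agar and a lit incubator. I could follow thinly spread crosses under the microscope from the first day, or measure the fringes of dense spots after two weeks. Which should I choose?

The second option leaves a long gap after the trigger, during which a quick response can subside and a slow one overtake it. I'm reminded of fish tanks after antibiotics: the water's bacteria can soon resemble controls, possibly through water exchange, so late samples hide the disturbance. My two-week fringe might similarly conceal a mutant's head start, and I'd give the gene the wrong role.

In *Cryptococcus neoformans*, repressor mutants can filament by 8 hours yet end with thinner fringes. Labs disagree, and mine is another species, so this needs checking. I'll spread diluted, count-matched crosses on V8 slides, with spots alongside, and begin looking before wild type filaments. If the mutant starts earlier and has more filaments in the sparse interior, I'll call the gene a repressor.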